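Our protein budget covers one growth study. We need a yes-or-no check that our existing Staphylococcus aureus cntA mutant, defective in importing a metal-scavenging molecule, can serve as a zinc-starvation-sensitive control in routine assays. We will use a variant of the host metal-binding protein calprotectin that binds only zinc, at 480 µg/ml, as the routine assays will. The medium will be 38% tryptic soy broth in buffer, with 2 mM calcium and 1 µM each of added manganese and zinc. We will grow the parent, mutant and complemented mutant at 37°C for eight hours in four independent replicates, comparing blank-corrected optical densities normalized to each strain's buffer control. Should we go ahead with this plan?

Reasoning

The mutant will only look sensitive if the protein removes enough zinc, so the amounts come first. Calprotectin is about 24 kilodaltons per heterodimer, making 480 µg/ml roughly 20 µM. With one working site, the variant can bind about 20 µM zinc. Tryptic soy broth at this dilution typically contributes several micromolar, and we add one more, leaving binding capacity comfortably in excess. Calcium at 2 mM is a hundred times the protein concentration, enough to support tight binding. Saturation is therefore unlikely to conceal the defect.

The other zinc importer, AdcABC, could conceivably cover for the missing CntA, as it does in media that are simply low in zinc. But Adc depends on available zinc, which excess calprotectin drives very low. The Cnt system retrieves zinc captured by secreted staphylopine and is the main route by which S. aureus competes with calprotectin. These conditions should thus favor the parent over the mutant.

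Could poor growth reflect something besides zinc starvation? Ordinary calprotectin also withholds manganese, but this variant does not, and manganese is supplied. A general growth defect is largely removed by normalizing each strain to its own buffer control, while an unrelated mutation would show itself through failed complementation. Blank correction handles background from the medium.

A single reading might miss a delay if the mutant caught up by eight hours. However, the protein remains in excess throughout, so zinc restriction should persist, and the mutant has no obvious way to escape it. Four independent replicates should reveal the large difference that a useful control needs. Because we are using the same variant and dose as the routine assays, a difference too small to see would itself answer our practical question.

None of these concerns gives us reason to change the design. We can be reasonably confident of a usable yes or no, and should go ahead as planned.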